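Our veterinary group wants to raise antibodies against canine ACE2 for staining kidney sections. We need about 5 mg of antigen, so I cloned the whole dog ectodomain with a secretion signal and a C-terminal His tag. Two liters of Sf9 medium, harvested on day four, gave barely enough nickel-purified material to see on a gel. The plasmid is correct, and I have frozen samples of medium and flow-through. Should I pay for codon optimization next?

First find out whether the protein is in your flow-through. Human ACE2 can use its zinc carboxypeptidase activity to shave off its own C-terminal tag during culture, despite normal secretion. If the dog enzyme does likewise, better codons would mostly give you more untagged protein.

Blot both frozen samples with anti-His and with an anti-ACE2 antibody that recognizes dog protein. Abundant ACE2 with little His signal points to trimming. Pursue expression only if both signals are weak in the original medium.

If tags are missing, align your protein with human ACE2 and change the residue matching threonine 371 to tryptophan. An antigen needs no activity, and human T371W blocks the substrate pocket, keeps the tag and yields approximately 10 mg/L without EDTA. The alternative, adding 1 mM EDTA to wild-type cultures at infection, yields at most about 1 mg/L.

I cannot promise those human figures for dog ACE2. Repeat the two blots on a small mutant culture before scaling up, check dimerization, and screen the resulting antibodies against unmodified canine protein.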